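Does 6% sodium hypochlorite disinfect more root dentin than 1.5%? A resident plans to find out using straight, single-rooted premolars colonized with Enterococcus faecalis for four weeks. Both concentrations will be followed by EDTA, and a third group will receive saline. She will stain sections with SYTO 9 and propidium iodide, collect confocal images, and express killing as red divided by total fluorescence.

Dentin that has met hypochlorite can stain red whether or not it contains bacteria, particularly when EDTA is also used.

**1. Why might her ratio mislead?**

Collagen loss and erosion leave a porous matrix that probably traps dye. The resulting color diminishes away from the canal and passes for killing. Her ratio may therefore exaggerate both treatments, possibly by different amounts. Saline-treated roots have no equivalent damage, and thiosulfate cannot reverse it. The observations are largely qualitative and lack independent confirmation, so she must establish the size of the effect herself.

**2. How should she prepare and check the specimens?**

She should allow hypochlorite only as the assigned treatment. Preparation uses saline for instrumentation, sonically activated 17% EDTA for smear removal, and an ultrapure water rinse. A pilot sets the least EDTA exposure that opens tubules.

Besides untreated infected and uninfected premolars, she needs bacteria-free premolars given each complete irrigation sequence. Viewed with unchanged settings at corresponding depths and levels, these reveal each sequence's background. Under high magnification, she should count bacterial signal within tubules and disregard stained walls and intertubular dentin. Bacteria-free roots should then register next to no killing. Should separation fail, she must report confounded fluorescence and turn to culture.

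**3. What should she measure and report?**

On cross-sections from the coronal, middle and apical thirds, she calculates the area enclosed by the dead-bacteria boundary minus the canal area. Green signal in infected controls gives colonization in the same way. Depth alone depends on direction, being shallower mesiodistally because of sclerosis.

She then draws 16 equal sectors and calculates the proportion of evaluable sectors with green bacteria inside the irrigant's reach, expecting survivors to be common. Her models include treatment, level, sclerosis grade and a random intercept per tooth, with skewed areas log-transformed and sector counts treated as beta-binomial. She compares concentrations within each third and reports both outcomes together as exploratory.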